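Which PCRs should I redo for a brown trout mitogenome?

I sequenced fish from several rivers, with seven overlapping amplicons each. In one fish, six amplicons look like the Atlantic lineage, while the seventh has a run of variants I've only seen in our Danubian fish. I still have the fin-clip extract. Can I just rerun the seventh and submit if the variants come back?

No, because they would also come back if your fish were Danubian and the other six amplicons came from another tube. Mitochondrial DNA doesn't normally recombine, so suspect a swap. The lone amplicon is usually at fault, but six against one proves nothing.

Using the fin-clip extract, never old products, redo the whole seventh amplicon with its overlaps and at least one other that distinguishes the lineages. If both read Atlantic, replace the seventh completely. If both read Danubian, resequence the entire genome. If they still disagree, investigate contamination or nuclear copies.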